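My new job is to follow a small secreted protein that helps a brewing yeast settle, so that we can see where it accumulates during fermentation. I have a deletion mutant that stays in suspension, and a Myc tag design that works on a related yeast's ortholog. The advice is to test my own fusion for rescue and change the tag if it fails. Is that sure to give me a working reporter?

No. Testing rescue detects a failed fusion without repairing it, and changing the tag is only the first thing to try. A shared tag design can spare one ortholog and inactivate another that still localizes normally. That is established for a secreted Cbp1 pair in Histoplasma, so for my protein I should allow for complete failure.

I'll measure settling in about three independent fusion lines against the untagged complement, empty-vector mutant and wild type, keeping host, signal peptide and regulatory sequences matched. Only a fusion that restores settling like the untagged protein goes into the fermenters.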